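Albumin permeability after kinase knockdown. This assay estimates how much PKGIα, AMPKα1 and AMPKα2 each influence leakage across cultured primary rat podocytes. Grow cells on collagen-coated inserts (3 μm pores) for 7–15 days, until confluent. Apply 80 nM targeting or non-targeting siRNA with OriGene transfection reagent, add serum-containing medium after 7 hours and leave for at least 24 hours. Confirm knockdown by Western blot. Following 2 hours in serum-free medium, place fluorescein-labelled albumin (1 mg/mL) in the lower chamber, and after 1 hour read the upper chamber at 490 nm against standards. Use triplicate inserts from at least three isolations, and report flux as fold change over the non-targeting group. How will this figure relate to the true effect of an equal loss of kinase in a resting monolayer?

Let's draw the ratio. On top we have flux with reagent, siRNA and reduced kinase. Underneath we have flux with the same reagent, the same RNA dose and normal kinase. Both groups also share the medium changes and the two hours without serum.

Could transfection itself make the layer leaky? If it multiplies flux by a common factor, that cancels. If it adds a separate leak, our ratio shrinks towards one. Say resting flux is 100 and knockdown truly takes it to 200. An added leak of 20 gives us 220 over 120, or about 1.8. To pull that down to 1.5, transfection would have to double the baseline.

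Is that likely here? Although 80 nM is towards the upper end of ordinary dosing, we start with an established confluent layer and allow at least a day of recovery in serum. Cultured podocytes also form a fairly permeable barrier to begin with, so a few disturbed contacts matter less than they would in a tight epithelium. Doubling the flux would probably take substantial retraction or cell loss, and nothing here points to that. Stress could also alter AMPK activity, but a large effect lasting through recovery is less likely than a transient one. Untransfected inserts would show the size of any baseline shift.

Then we check the readout. Albumin placed below still diffuses upwards along its gradient, and one hour across a cell-covered insert should leave us far from equilibrium, so the signal should track permeability.

We should therefore expect the fold change to be a reasonable estimate, in direction and approximate size, of what the same kinase loss would do in a resting monolayer, with perhaps slight compression towards one. The non-targeting group is the right denominator, and the result applies to the degree of knockdown seen on the blot.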